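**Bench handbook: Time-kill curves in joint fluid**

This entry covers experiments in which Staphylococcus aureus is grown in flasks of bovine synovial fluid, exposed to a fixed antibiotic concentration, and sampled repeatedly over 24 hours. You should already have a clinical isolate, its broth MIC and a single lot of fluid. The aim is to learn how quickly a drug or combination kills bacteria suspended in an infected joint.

Aggregates keep enlarging while a culture incubates, so your choice of time zero fixes the size that a kill curve describes. Expect 5–30 µm aggregates at about 6 hours and visible clumps by about 9. Both occur in infections, and dosing at a standard cell density does not distinguish them.

1. **Decide which size to model.** Examine entire aspirates by eye, since small aliquots can miss clumps. Measure widest spans using SYTO 9 and confocal imaging. The default microscopic range of 5–30 µm rests on sparse evidence and is not a clinical limit.
2. **Rehearse in the actual flask.** Shake 10^5 CFU/ml at 200 rpm and 37°C, imaging from the first hour until beyond the sixth. Experience differs between labs, so verify the schedule for every isolate and lot.
3. **Declare time zero by size.** This step matters most. Microscopic cultures are ready when most cells are in range and nothing has visibly clumped. If they overshoot, start again and dose sooner. For clump cultures, wait until you see clumps. Never define readiness by drug survival, which would predetermine the result.
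4. **Dose in place.** Add one volume of double-strength drug in synovial fluid, so that the aggregates need no transfer.
5. **Count a parallel flask at time zero.** Clustered cells are undercounted, so apply 5 minutes of bath sonication and 30 minutes of 100 µg/ml proteinase K at 37°C. Check separation by Gram stain and counts by a resazurin standard curve.
6. **Match the controls to that count.** Broth provides the baseline, and synovial fluid dosed at inoculation represents prophylaxis.
7. **Harvest a whole replicate at each time point.** Pipetted samples capture clumps unevenly. Disperse, plate, and note when 99.9% of the starting load has died.
8. **Run both sizes before generalising.** Their curves may differ, and neither describes biofilm attached to an implant.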